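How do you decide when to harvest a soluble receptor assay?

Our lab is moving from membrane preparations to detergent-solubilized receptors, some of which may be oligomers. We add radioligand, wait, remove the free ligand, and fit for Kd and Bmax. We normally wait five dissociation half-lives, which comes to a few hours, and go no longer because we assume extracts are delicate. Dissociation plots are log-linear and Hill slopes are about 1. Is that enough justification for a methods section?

The signal you harvest comes from ligand occupying sites, together with whatever happens to those sites while you wait. If they fill quickly and then ease into a lower-affinity state, binding goes past equilibrium and comes back down. The downward leg looks like denaturation, so it is tempting to harvest early, which makes affinity, Bmax, or both look too large. Log-linear dissociation and unit Hill slopes are compatible with all of this, so you need more justification.

For example, [³H]N-methylscopolamine binding to M2 receptor solubilized from Sf9 cells in digitonin reaches its high point after about 20 minutes at 30 °C. It then falls substantially, but does not change between hours 9 and 21. The right incubation there is about 15 hours, and 3 is too short. Redistribution is the apparent cause, while cooperativity within oligomers remains only a plausible explanation for it. Neither the behavior nor the timing can be assumed for your receptors, so test each preparation.

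1. Start reactions at low, middle, and high concentrations relative to Kd. Collect many specific-binding points in the first hour, followed by points at 3, 6, 9, 15, and 21 hours. Do not quit when the curve first flattens, because a peak is flat too.
2. If it turns downward, use the empirical fit B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t). Let the data determine the plateau P. Harvesting on the downward leg overestimates binding by a fraction near (A/P)·exp(−k_slow·t).
3. Give the late points the most weight in your interpretation. Stable, nonzero binding argues for redistribution, and ongoing decay argues for inactivation.
4. Harvest within the window where you actually observed stable binding at every concentration.
5. Make a fresh saturation curve at that time and check that your kinetic endpoints sit on it. A fragile subset of receptors could leave a plateau too, so address any doubt by adding saturating radioligand late and looking for recovery.

Repeat the exercise whenever you change radioligand or introduce an allosteric modulator.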